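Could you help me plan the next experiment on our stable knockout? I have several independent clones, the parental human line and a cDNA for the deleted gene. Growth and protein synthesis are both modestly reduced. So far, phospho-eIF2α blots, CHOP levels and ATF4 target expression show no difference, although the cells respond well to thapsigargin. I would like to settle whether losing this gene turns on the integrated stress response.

Your results leave that open. During chronic, mild activation, feedback may dampen phosphorylation and transcription together, so several negative markers can all miss it. Thapsigargin proves only that a large response is visible. I would measure ATF4 translation.

1. Use a red fluorescent reporter preceded by ATF4's two upstream open reading frames. Include GFP driven by a separate copy of the same promoter to control for promoter activity and global translation.
2. Transduce parental cells and every clone at below 50%, and sort them identically.
3. Treat each line with vehicle or the pathway inhibitor ISRIB at 500 nM for 24 hours. Confirm inducibility with 250 nM thapsigargin overnight. Titrate both for your cells.
4. Collect at least 5,000 single cells per sample by flow cytometry on four separate days.
5. Compute red/GFP for each cell, then R = sample median ratio / same-day vehicle-treated parental median ratio. Days are your replicates, and their variability tells you whether to add more.
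6. Express your cDNA with a blue fluorescent tag, using the tag alone as the control, and compare R among blue-positive cells.
7. Inspect red and green separately, because reduced GFP alone raises R. Test the genotype-by-treatment interaction, since ISRIB can also lower the parental signal.

Call the response active if R reproducibly exceeds 1 across clones and both ISRIB and the cDNA move it toward parental levels. Expect small effects. This approach rests on little evidence and has no established detection limit or fold-change cutoff. If possible, confirm that endogenous ATF4 gains ribosome footprints without a matching rise in mRNA.

Finally, give ISRIB for seven to nine days and measure growth and protein synthesis separately, as the response may explain one defect without explaining the other. For now, report that your markers were unchanged and that weak activation has not been excluded.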